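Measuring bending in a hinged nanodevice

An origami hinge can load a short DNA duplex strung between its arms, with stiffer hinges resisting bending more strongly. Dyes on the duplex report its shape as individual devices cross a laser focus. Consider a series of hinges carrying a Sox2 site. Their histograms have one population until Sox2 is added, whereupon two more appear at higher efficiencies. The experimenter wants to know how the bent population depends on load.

Interpretation begins by taking the hinge away. The identical labelled duplex is measured with and without Sox2, under the same solution conditions and event selection. This is necessary because intermediate FRET can arise from the combination of protein and origami, and omitting only the protein leaves that possibility untested. A hinge with its load released then distinguishes the carrier from the force it applies.

A population is assigned to background when the duplex lacks it but the hinges show it regardless of load, sequence or protein. Its area is estimated from normalised histograms with clearly separated flanking peaks and held constant in every three-Gaussian fit. An unconstrained component could capture real bending events, while a two-Gaussian fit would push background into the main peaks. The bent fraction is A_bent/(A_bent + A_unbent), with both peaks identified from the duplex.

Because the background has no established explanation, it must be demonstrated for each device. Residuals and refits with neighbouring area values should accompany the reported controls. A population that occurs without the hinge, or responds systematically to load or partners, keeps a free area and calls for tests of dye behaviour, intermediates and rapid interconversion.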